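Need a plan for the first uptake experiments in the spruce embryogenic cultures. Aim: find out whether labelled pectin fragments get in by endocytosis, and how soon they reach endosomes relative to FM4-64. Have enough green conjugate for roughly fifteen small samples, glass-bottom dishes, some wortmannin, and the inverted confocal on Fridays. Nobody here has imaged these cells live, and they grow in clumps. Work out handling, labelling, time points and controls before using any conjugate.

I'll spend two Fridays establishing the method without conjugate, then follow individual dishes over time so that each sample gives a whole series.

1. Handling. I'll use cultures about a week after subculture, disperse them gently with a cut tip and pick small embryos. They go in 50 to 100 µl of conditioned medium on poly-L-lysine-free glass, since that coating would bind pectin, held under nylon mesh in a humid dish. I'll image cytoplasm-rich cells at clump edges and check viability separately with fluorescein diacetate.

2. Rehearsal. Starting with 5 µM FM4-64 for five minutes, I'll time the first puncta, then test whether 30 minutes in 20 to 33 µM wortmannin reduces uptake. I'll also confirm that uptake stops on ice and resumes on warming. Unstained and FM-only cells will show autofluorescence and bleed-through. Settings are line-sequential, 488 nm with 500 to 540 nm collection and 561 nm with 650 to 750 nm.

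3. Pilot, three samples. After removing any free dye, I'll try conjugate alone at 10, 50 and 200 µg/ml, stock permitting, loaded as below, and take the lowest usable dose. These double as green-only controls.

4. Timing, three samples. Pectin may cross the wall more slowly than FM4-64, which after a short warm pulse could mimic later uptake or a separate route. I'll therefore load independent cultures with both for 45 minutes on ice, so they can diffuse in while endocytosis is paused. I'll rinse cold and image at 0, 5, 10, 15, 20, 30, 60 and 120 minutes from warming. That loading time is a guess for pectin in spruce, so if green is faint or lags, I'll load a spare for longer before interpreting it. These get matched DMSO to serve as vehicle controls.

5. Inhibition, six samples, loaded the same way. Three get wortmannin throughout and three stay on ice, then are rewarmed to check recovery. That leaves three spare. Matched free fluorophore costs no conjugate and shows what released label would look like.

6. Scoring. In about ten cells per dish, I'll count green, red and double-labelled puncta and compare their times to half-maximum, excluding cells flooded with dye.

Mobile green puncta that carry FM4-64 and decline with both cold and wortmannin would support endocytosis. If wall binding swamps them, the spares go on a lower dose with a longer chase. If nothing enters, I'll try continuous labelling for several hours.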